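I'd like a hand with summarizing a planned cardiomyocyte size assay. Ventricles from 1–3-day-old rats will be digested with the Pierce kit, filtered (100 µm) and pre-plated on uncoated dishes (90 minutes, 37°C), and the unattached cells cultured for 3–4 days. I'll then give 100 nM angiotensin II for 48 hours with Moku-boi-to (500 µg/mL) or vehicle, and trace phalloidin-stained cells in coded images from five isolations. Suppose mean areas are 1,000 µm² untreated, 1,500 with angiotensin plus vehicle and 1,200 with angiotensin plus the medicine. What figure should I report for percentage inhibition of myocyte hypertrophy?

Let's put the three means on the board. Angiotensin adds 500 µm² to the baseline, and with the medicine it adds only 200 µm². Before calling that inhibition, we should ask what the traced outlines represent.

Phalloidin binds filamentous actin in any cell, so fibroblasts and endothelial cells will stain too. The filter removes clumps, while the 90-minute pre-plating removes much of the rapidly adhering non-myocyte population. Some will remain and may multiply, but we would expect a myocyte-rich culture, and striated myofibrils help us distinguish myocytes from cells with plain stress fibres. If a constant fraction of unresponsive cells slipped into our tracings, it would shrink both area differences by the same factor and leave their ratio unchanged. To create the whole effect with no myocyte response, the medicine would have to change the mixture greatly. Even with contaminants of only 500 µm², they would need to make up an extra 30% or so of the traced cells in that arm alone. That is unlikely, and it should be conspicuous in the images.

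We should also picture a medicine with no antihypertrophic action. We would then see about 1,500 µm², unless it injured the cells enough to cut their area by a fifth. Injury on that scale would usually bring rounding, disordered myofibrils or cell loss, and nothing described suggests it. A medicine-only well would check for general shrinkage if we wanted to claim a specific mechanism.

We should report 60% inhibition of the angiotensin II-induced increase in cell area, calculated as (1,500 − 1,200)/(1,500 − 1,000) × 100. The 20% obtained by dividing by 1,500 is the reduction in total area, which includes baseline size. We can give the three means alongside it, with the uncertainty calculated across the five isolations.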